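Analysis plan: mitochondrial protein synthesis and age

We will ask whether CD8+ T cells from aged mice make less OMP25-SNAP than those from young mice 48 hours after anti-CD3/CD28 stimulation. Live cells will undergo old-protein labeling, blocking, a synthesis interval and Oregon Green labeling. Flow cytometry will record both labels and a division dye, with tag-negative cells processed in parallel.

The primary endpoint will be median green fluorescence minus tag-negative background, acquired immediately after cold washing. We will omit the usual 37°C washout because some cells lose label through autophagy within 30–120 minutes, which could make an age difference in turnover resemble one in synthesis. Freshly blocked controls will check for residual dye.

Any rewarmed sample will count as a degradation chase. Aliquots given 20 nM bafilomycin A or vehicle will be read at 30, 60 and 120 minutes and normalized to time zero. Loss reduced by bafilomycin will be attributed to clearance.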